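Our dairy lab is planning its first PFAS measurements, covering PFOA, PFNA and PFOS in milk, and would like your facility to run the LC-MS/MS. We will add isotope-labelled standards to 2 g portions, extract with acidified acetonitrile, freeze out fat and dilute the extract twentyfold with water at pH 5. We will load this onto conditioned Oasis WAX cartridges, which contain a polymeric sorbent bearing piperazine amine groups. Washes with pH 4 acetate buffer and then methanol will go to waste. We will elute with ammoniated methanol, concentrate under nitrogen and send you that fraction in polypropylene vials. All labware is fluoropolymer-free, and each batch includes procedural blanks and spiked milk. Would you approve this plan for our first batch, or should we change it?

The step most likely to lose your analytes would be one whose liquid you discard, so I started with the loading and washes.

Acetonitrile in the load could cause breakthrough, but twentyfold dilution leaves about five percent at most, which should allow good retention of these three fairly long-chain compounds. The pH also suits the sorbent. As a matter of known WAX chemistry, its piperazine groups are substantially protonated at pH 4 to 5, while PFOA, PFNA and PFOS are anions. Some acid carried over from the extraction is unlikely to change that enough to matter.

Discarding methanol looks more worrying, since it dissolves PFAS well. After the acetate wash, however, your targets are held by ionic attraction, which plain methanol should not break. Neutral compounds such as some sulfonamide precursors could leave in that wash, but none is on your list. Ammoniated methanol then removes the charge from the amines and releases your targets into the fraction you keep. They are involatile as ammonium salts, so ordinary concentration under nitrogen is appropriate.

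Milk proteins bind these compounds, and the frozen fat could trap a little extract. Acidified acetonitrile disrupts that binding, and the labelled standards go in early enough to correct for losses and ion suppression. Your spiked milk will show whether recovery is adequate. Bile acids can survive this cleanup and mimic one PFOS transition, but chromatographic separation and confirming ions handle that in routine analysis at our end, without changing your preparation.

Finally, background contamination often troubles a first batch. You have already addressed it with fluoropolymer-free labware and procedural blanks, and polypropylene is a suitable vial material.

I am confident that the chemistry fits these three analytes, and I would approve the plan unchanged. Please prepare the first batch and send it over.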